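An injured cell can stop showing the marker used to find it. I've been reading about sensory neurons given high doses of a fluorescent gene vector. Some of the brightest lose their Nissl counterstain, possibly through disrupted protein synthesis, so selecting by that stain hides toxicity.

Cultured mouse ear hair cells offer another example. Heavy cisplatin exposure almost abolishes their MYO7A staining, probably by halting protein production, although the cells remain. In either tissue, the marker count omits affected cells that are still there.

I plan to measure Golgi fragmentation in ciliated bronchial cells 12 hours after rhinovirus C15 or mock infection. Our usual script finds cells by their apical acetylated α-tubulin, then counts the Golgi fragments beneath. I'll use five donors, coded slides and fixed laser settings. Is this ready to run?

The script admits cells on a criterion that may fail as the damage I'm measuring grows. That would leave me a sample biased towards health. Tufts are my Nissl stain or MYO7A, and if tuftless cells also have the worst Golgi damage, I'll underestimate fragmentation and perhaps call the infection mild.

So it needs a change. Rhinovirus C can disperse a ciliated cell's apical tubulin within 12 hours while sparing its FOXJ1. I'll make the script select FOXJ1-positive nuclei, with thresholds from each donor's mock, and log tubulin as a separate outcome. I'll add dsRNA staining and take full-depth stacks at steps of 1 µm or less to match signals to nuclei. Since other groups' results are mixed, I'll first check whether infection increases tuftless FOXJ1-positive cells, and whether including them changes the fragmentation score.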